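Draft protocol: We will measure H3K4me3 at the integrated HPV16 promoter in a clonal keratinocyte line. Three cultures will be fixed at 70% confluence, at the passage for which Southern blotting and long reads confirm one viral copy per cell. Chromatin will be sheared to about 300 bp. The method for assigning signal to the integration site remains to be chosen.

Comments: Attributing a sequence's signal to one location can mislead when identical copies elsewhere contribute. With HPV, an unnoticed virus-only array can accompany a mapped virus-host array despite one breakpoint pair, one focus and matching amplification. That requires additional copies, however, and this line is confirmed to have just one. Viral signal belongs to the site, so ordinary ChIP-qPCR will do, without partitioning.

1. Reserve input, then precipitate with the H3K4me3 antibody and an IgG control.
2. Amplify the viral promoter and the usual positive and negative host regions.
3. Report viral ChIP/input across the three cultures as that site's enrichment.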